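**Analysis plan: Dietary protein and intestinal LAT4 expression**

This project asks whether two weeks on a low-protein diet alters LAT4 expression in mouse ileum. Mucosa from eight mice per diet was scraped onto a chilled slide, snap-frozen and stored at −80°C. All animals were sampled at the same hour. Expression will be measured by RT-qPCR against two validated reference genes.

We will use the scrapings as collected. Scraping becomes a problem when fragile membrane proteins such as LAT4 are to be blotted, because proteolysis can destroy the target. That calls for washed villi released with cold EDTA. Our endpoint is RNA, for which scraped mucosa is suitable.

After checking RNA integrity and primer efficiency, we will calculate each mouse's ΔCt as LAT4 Ct minus mean reference Ct. We will compare diets by Welch's t-test on ΔCt and report fold change as 2^(−ΔΔCt), with a 95% confidence interval.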